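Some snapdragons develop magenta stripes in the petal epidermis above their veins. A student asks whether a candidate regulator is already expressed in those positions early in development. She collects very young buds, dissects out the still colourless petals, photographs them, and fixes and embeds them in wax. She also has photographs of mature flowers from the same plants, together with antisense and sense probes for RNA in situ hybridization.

The standard hybridization procedure suits this experiment. An extra imaging step matters when petals are already patterned at fixation. Snapdragon pigments can persist through embedding and then vanish during dewaxing and later treatments, so such sections should be photographed in wax. Otherwise, the investigator loses a direct reference and must match shrunken slices to curved petals.

These petals, however, were colourless when collected. They contain no visible pattern for dewaxing to erase. The future stripes are located by the veins, which remain recognizable after processing. Proceed as follows.

1. Orient each block so that the knife cuts across the veins. This displays epidermis above and between veins in a single section.
2. Cut serial sections, mount them on adhesive slides and dry them, using RNase-free technique. Record the bud, its stage and the orientation.
3. Assign neighbouring sections to the antisense probe and the sense control.
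4. Dewax, rehydrate and carry out the normal pretreatments.
5. Hybridize, wash and develop the signal, treating both sets of slides identically.
6. Photograph the finished sections at consistent settings, including the vascular strands and both epidermal layers.
7. Identify veins by their anatomy, then score epidermal signal above and between them. Check that the sense slides lack comparable staining, and repeat across several buds.
8. Consult the mature flower photographs to establish which petal regions and which surface eventually carry stripes.

Signal confined to the epidermis over veins would support the idea that expression anticipates the stripes. It would not establish that the gene causes them, or that the early domain matches the final stripe cell for cell, because the petal has considerable growth ahead of it.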